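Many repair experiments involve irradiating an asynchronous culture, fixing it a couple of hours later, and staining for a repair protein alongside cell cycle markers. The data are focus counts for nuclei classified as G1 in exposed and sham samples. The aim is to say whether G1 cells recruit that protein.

1. Include parallel sham and irradiated cultures in nocodazole from 1 hour before exposure until fixation. Otherwise, damaged G2/M cells can produce G1 daughters that brief EdU labeling cannot identify.
2. Verify that division stops and S/G2 foci still form, since the comparison depends on both.
3. Score only 2N G1 nuclei, because cells escaping arrest can mimic G1.
4. Subtract matching shams and compare with vehicle. Signal that remains supports G1 recruitment, whereas signal that is lost probably came through mitosis.
5. Without the block, claim only "G1 at fixation," because the phase at exposure is unknown.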